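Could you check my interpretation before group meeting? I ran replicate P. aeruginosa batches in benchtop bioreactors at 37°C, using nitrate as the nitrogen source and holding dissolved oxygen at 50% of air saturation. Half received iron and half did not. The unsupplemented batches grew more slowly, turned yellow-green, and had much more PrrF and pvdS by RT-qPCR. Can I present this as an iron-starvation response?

Yes. Leaving out iron becomes a poor way to induce these genes when cells are respiring nitrate anaerobically. Such cultures tend to stall with little transcriptional response, and adding calprotectin to iron-containing medium can work better. Reports on that differ, so check growth and induction together if you ever run without oxygen.

Your vessels were held at 50% air saturation, with nitrate supplying nitrogen. Omission works under those conditions, and you can analyze the runs normally.

Check the logs to confirm that oxygen held and biomass was increasing at sampling. For each batch, subtract the Ct of a stable reference gene from the target Ct. Subtract the supplemented group's mean from the unsupplemented group's mean to get ΔΔCt, then report 2^(−ΔΔCt), assuming near-complete amplification efficiency. Count each reactor run as one replicate.

Show those values beside the growth curves. The color is consistent with pyoverdine, which you can support by measuring supernatant fluorescence per unit of cell density. There is no reason to change your treatment.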